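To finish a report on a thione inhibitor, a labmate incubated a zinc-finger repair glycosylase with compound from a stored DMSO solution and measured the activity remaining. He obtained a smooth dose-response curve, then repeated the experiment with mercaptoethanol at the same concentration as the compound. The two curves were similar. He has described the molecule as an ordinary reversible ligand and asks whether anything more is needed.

More is needed, because a stored thione can contain a disulfide that oxidises the cysteines holding the zinc. For 2-thioxanthine, that disulfide is the active species. Equimolar thiol may slow the damage only about twofold, leaving endpoints much alike.

1. Analyse the stock for disulfide by LC-MS. Test fresh, reduced, DMSO-free compound alongside it throughout.
2. Set up 200 µl wells with 5 µM enzyme and 100 µM of the zinc indicator 4-(2-pyridylazo)resorcinol (PAR). Use 25 mM HEPES/KOH pH 7.5, 70 mM KCl, 5% glycerol and 8% final DMSO, without EDTA. Omit DMSO for the fresh compound and its blanks.
3. Add compound from its inhibitory range up to 10 mM, if soluble. Include solvent alone, compound without enzyme, the oxygen analogue and a known zinc ejector.
4. Record absorbance at 500 nm for an hour at room temperature. Calibrate with zinc sulfate, with and without compound.
5. Fit zinc released per enzyme to A(1 − exp(−kt)), where k is the rate constant. The amplitude A should approach one for a single finger.
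6. Repeat with equimolar thiol and, separately, fivefold excess TCEP over compound. Compare the rates.
7. Test enzyme preincubated for 20 minutes with 7.5 µM duplex bearing an uncleavable abasic analogue. Bound DNA need not protect it.
8. Run non-reducing mass spectrometry, since chelation and unfolding also free zinc. A mixed disulfide adds the thione's mass minus 2 Da, and an internal disulfide subtracts 2 Da.

Progressive release with flat negative controls supports oxidation, although TCEP protection alone does not prove it. The evidence for such release is narrow and comes from high concentrations, so check that zinc and activity are lost together under matched conditions.

If inhibitory doses release nothing while the ejector works, finger oxidation is unlikely. PAR misses modifications that leave zinc bound, so claim non-covalent binding only if dilution restores activity and the protein's mass is unchanged.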